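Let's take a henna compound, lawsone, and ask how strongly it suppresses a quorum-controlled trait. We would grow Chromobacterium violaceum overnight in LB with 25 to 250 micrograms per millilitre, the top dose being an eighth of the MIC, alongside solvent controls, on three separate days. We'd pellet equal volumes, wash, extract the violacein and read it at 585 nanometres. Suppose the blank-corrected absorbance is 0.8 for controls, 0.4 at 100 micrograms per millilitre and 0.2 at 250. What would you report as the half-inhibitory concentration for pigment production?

Let's put the numbers up first. Dividing by the control absorbance of 0.8, we have 50% of the pigment remaining at 100 micrograms per millilitre and 25% at 250. Now we can imagine that this estimate proved misleading despite clean solvent controls, and ask which step could be responsible.

The first candidate is pelleting equal volumes, since that does not guarantee equal numbers of cells. If lawsone reduced growth, we would extract less violacein even with signalling intact. But the MIC is 2,000 micrograms per millilitre, so our halfway dose is only a twentieth of it. To explain the result, that dose would have to halve the overnight yield, and an eighth of the MIC would have to cut it by three quarters. A redox-active quinone may slow growth somewhat, but losses that large are unlikely so far below the MIC, especially when an overnight culture has time to catch up. Viable counts from the same cultures would check this, and would avoid the contribution that violacein makes to turbidity readings near 600 nanometres.

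The second candidate is lawsone's own colour, which a solvent control would not reveal. It absorbs mainly in the ultraviolet and blue, with little absorbance at 585 nanometres, and washing removes most of it while the poorly soluble violacein stays in the pellet. Any residue would add slightly to the reading, so it could not create the fall we see.

We would report a half-inhibitory concentration for violacein production of about 100 micrograms per millilitre, or roughly 0.57 millimolar, with 75% inhibition at 250. We would fit the full dose series from each day to put an interval on it. That is a sound figure for pigment suppression under these conditions, although showing that lawsone acts on quorum signalling itself, as opposed to pigment synthesis, would take a separate experiment.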